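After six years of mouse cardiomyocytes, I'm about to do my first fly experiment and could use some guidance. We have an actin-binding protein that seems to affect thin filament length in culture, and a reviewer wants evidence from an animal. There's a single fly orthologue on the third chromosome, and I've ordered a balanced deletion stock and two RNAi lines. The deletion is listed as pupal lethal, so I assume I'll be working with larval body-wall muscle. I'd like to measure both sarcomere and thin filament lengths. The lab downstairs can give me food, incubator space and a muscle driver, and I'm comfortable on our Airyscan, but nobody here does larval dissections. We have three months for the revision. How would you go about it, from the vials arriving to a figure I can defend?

I'd compare deletion homozygotes and both knockdowns with controls in wandering third-instar fillets.

- In weeks 1–3, expand stocks, rebalance over TM6B Tb if necessary (homozygotes are non-Tubby), and practise filleting from videos.
- In weeks 4–6, cross Mef2-GAL4 virgins to both hairpins and a control hairpin at 25°C. Raise the deletion alongside its parental strain, and check knockdown by qPCR.
- In weeks 7–10, dissect ten size-matched larvae per genotype, plus spares, in calcium-free HL3 with 2 mM EGTA, stretching consistently. Fix pinned in 4% formaldehyde for 20 minutes, then stain with phalloidin, anti-α-actinin and anti-Tropomodulin (request early).

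Growth and inactivity can lengthen sarcomeres and Tubby can shorten them, so compare fibres of similar length (say 400–500 µm), score crawling and avoid Tubby controls. These effects may not hold everywhere, so first plot sarcomere against fibre length in your practice fillets.

Measure muscle 6 in segment A3 blind, plotting Z-disc spacing and Z-disc-to-Tropomodulin distance per larva. If homozygotes die early or the deletion removes neighbouring genes, lead with the two hairpins.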